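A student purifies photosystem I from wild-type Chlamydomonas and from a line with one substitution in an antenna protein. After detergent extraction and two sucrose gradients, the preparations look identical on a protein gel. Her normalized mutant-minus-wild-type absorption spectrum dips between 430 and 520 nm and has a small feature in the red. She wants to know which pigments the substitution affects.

**Why not simply read the dip as carotenoid loss?** Loosely bound carotenoid can survive two gradients in unequal amounts. A surplus in the wild type produces the same dip.

**What should she do?** She should dilute both samples twofold with sucrose-free buffer, run them together on fresh 10–30% sucrose gradients in mild detergent, and collect matching bands. She then remeasures, normalizes as before, and overlays the old and new differences.

**Which features count?** Only those keeping their shape and size are candidates for changes in integral pigments. A dip that disappears while the red feature holds indicates loose carotenoid.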